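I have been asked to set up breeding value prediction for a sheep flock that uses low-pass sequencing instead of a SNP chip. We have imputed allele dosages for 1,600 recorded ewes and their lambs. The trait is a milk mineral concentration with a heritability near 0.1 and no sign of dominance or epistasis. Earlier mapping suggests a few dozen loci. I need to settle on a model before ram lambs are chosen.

The few dozen loci are what catch my eye. Additivity and scarce, noisy records make me want to use GBLUP, but it gives every dosage the same prior variance and gains almost nothing from sparsity. Trees can concentrate near the largest loci. At about 50 QTL a tuned random forest can win, and a reference of 1,000–2,000 with heritability 0.1 favours it.

So I will simulate additive traits on our dosages with nested sets of 50, 100 and 5,000 QTL. That range matters most, because forest accuracy declines as loci are added while GBLUP's hardly shifts. I will tune on one replicate, fit both models to the same 20 others, and predict the lambs. For each QTL number, I will report the mean paired difference in correlation with true breeding values and its standard error.

The variance explained by our top regions will tell me which scenario to believe. I expect a modest margin at best. The thresholds rest on one simulation design, so our sequencing panel could move them.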